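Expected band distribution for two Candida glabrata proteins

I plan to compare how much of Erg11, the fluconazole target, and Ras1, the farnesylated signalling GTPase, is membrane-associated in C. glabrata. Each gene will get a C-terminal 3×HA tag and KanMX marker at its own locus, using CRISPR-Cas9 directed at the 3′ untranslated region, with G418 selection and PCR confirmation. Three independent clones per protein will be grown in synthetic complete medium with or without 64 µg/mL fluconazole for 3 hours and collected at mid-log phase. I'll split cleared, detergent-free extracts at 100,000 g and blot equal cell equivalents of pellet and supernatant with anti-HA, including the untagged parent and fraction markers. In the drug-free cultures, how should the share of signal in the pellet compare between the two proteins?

Let's ask what C-terminal tagging assumes: that the protein's last few residues can be extended harmlessly. Erg11 is anchored in the endoplasmic reticulum by an N-terminal helix, so we expect it to remain membrane-bound. A tag might reduce its activity, but it would take major misfolding or cleavage to change its fractionation, and that is unlikely with 3×HA.

Ras1 is different. It ends in a CaaX motif, and farnesyltransferase needs that cysteine to be fourth from the end. Once we append 3×HA, the motif is internal. We lose farnesylation, the subsequent processing and the palmitoylation that normally depends on it. This affects essentially every tagged molecule, although PCR confirmation and fraction markers will look fine.

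So in drug-free cultures we should see Erg11-HA mostly in the pellet and Ras1-HA mostly in the supernatant, with perhaps a little pelleting through protein interactions or aggregation. That difference would be created by the tag, since native Ras1 should also be largely membrane-associated. We should tag Ras1 at its N-terminus, keeping its promoter and CaaX end intact, or detect the untagged protein with a validated antibody. A CaaX cysteine mutant would give us a useful soluble control.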